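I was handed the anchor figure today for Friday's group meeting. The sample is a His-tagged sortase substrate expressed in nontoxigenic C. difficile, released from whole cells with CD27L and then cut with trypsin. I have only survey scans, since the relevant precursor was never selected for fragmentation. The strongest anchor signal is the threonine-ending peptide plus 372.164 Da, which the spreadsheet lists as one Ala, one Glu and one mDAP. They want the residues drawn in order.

I should draw D-Glu first, mDAP second and D-Ala last, and mark the order provisional. CD27L's amidase label tempts me to start with L-Ala, but anchors released this way can lack that residue, and both arrangements have the same formula. The evidence for trimming is narrow, so I'll request targeted MS/MS. Glu loss (129.043 Da) with alanine retained, together with an 89.048 Da loss, would support my drawing. Losses of 71.037 and 200.080 Da would favor alanine first. Meanwhile, I'll search for the alanine-free addition of 301.127 Da as corroboration.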